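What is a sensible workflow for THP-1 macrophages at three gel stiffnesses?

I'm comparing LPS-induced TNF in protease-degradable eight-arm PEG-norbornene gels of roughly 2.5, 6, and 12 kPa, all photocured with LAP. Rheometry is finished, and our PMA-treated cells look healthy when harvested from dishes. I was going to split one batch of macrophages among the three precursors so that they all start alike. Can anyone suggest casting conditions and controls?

Split one batch of undifferentiated monocytes instead, and add PMA once the gels have set. That is the most important change. Healthy harvested macrophages can have low viability after photopolymerization that THP-1 monocytes come through easily. Greater sensitivity to radicals is plausible, but harvesting damage and ligand choice haven't been excluded.

1. Start from a soft recipe in PBS: 7 mM PEG-bound norbornene, 5 mM crosslinker thiols, 2 mM laminin-derived adhesion peptide, and 2 mM LAP. Include monocytes at 5 million/mL.
2. Form thin 20–40 µL gels and illuminate them for two minutes (365 nm, 10 mW/cm²).
3. Feed each with 500 µL of RPMI containing 10% serum and 200 nM PMA, and leave for 72 hours. Reserve some gels without PMA.
4. Do at least two washes and replace with PMA-free medium ahead of LPS. High baseline TNF is a reason to pilot extra washing time or a rest.
5. Score live and dead cells in confocal stacks on days 1, 3, and 7.
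6. Dissolve about four pooled gels in 1 mL of collagenase (300 U/mL, 37°C, up to 30 minutes), pipetting at ten-minute intervals. Collect the cells at 150 × g for five minutes.
7. Label surface CD11b, then fix and permeabilize for CD68. Run flow alongside the no-PMA gel cells and dish-differentiated macrophages, looking for a match to the latter.

Do steps 5 to 7 at all three stiffnesses. This order rests on a formulation near 2.6 kPa, and results elsewhere are mixed, so it may not carry over to yours. Unequal survival or maturation could pass for a stiffness effect, which is also why TNF should be normalized to viable cells.

If you must use pre-differentiated cells, try both orders on a few gels first. Swapping ligands or initiators, or crosslinking without radicals, might help, but those fixes are unverified.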